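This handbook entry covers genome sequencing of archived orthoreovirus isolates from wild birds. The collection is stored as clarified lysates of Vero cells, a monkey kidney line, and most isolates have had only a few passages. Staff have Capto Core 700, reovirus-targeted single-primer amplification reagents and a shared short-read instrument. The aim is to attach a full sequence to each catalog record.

1. Apply two rounds of resin and extract the unbound material. This removes small contaminants, but large cellular RNAs probably remain.
2. Always deplete rRNA before reverse transcription. Hybridize DNA probes matching Vero 18S, 28S and mitochondrial RNAs, add RNase H, then DNase I, and finish with beads. This step matters most: in chicken cultures, it typically turns a few percent viral reads into a majority.
3. Synthesize cDNA, amplify with primers checked against your virus group, and make libraries. Amplification also copies host RNA, so it cannot replace step 2.
4. Map a pilot of archive isolates to host and virus. Support from chicken cells is modest, and performance in Vero cells is unverified. Avoid calibrating on culture-adapted stocks, which can overstate yield tenfold.
5. Allocate 200 × genome length / (usable read length × pass fraction × viral fraction) reads per isolate, plus a pooling margin. This targets 200× so that weaker segments remain readable.
6. Filter out host reads, assemble, and verify all ten segments individually, because deep average coverage does not guarantee completeness.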